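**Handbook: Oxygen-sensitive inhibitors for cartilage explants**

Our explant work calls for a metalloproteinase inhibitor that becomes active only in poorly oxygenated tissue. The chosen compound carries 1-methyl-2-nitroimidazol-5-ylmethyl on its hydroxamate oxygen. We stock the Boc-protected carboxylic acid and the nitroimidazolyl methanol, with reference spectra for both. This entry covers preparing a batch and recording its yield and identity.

Good yields of this compound depend on attaching the mask after forming the hydroxamate. The usual coupling requires the nitroimidazolylmethyl hydroxylamine, which is unstable.

1. Make the protected hydroxamic acid with carbonyldiimidazole and hydroxylamine hydrochloride, thereby avoiding that reagent.
2. Deprotonate with sodium hydride (1.0–1.1 equivalents, dry DMF, −5 °C, 20 minutes). Keep batches small and unheated, because runaway is possible.
3. Add equimolar chloromethyl nitroimidazole, a potent alkylator, and stir for 18 hours at room temperature. Expect about 70–85%, but pilot first because scaffolds differ.
4. Confirm O-attachment by carbon NMR before deprotecting, since mass cannot establish it.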